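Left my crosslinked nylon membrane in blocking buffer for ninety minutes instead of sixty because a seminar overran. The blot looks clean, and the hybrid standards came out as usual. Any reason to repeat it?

No, there is no reason to repeat it. Ninety minutes is well within the normal range for blocking, and crosslinked nucleic acid stays on nylon through much longer incubations. The only plausible effect would be slightly weaker signal, and your standards show that this didn't happen to any meaningful degree.

Quantify it as usual from an unsaturated exposure, normalizing to the standards on that membrane if you are comparing runs, and note the actual blocking time in your records. If you expect a much longer delay another day, the membrane can sit covered in blocking buffer at 4 °C overnight.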